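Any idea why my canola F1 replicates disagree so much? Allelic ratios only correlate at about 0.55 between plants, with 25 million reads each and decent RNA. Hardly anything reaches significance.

Most likely you have too few allele-informative reads per gene. Canola parents often differ at few SNPs, and the similar A and C subgenomes cost you unique alignments, so 25 million reads can leave very small counts.

To check, recalculate the correlation for genes with at least 100 informative reads per plant, and compare the scatter with binomial expectation. Correlation alone can mislead, since it stays low when most genes are near 50:50.

1. If the scatter is roughly binomial, it's counting noise. Sum phased SNPs across each gene, counting fragments once, require 30 or more per plant, and test replicates together with a beta-binomial model.

2. If SNPs within a gene disagree, suspect homoeologue differences miscalled as alleles. Map uniquely to the full AC genome and keep only sites where the parents are opposite homozygotes.

3. If particular plants or chromosome blocks stand out, suspect selfed seed, impure parents or homoeologous exchanges. Plot ratios along each plant's chromosomes, then drop off-types or mask those regions.

4. If even well-covered genes scatter widely and duplication is high, library complexity is probably low. Remake the libraries with more RNA and UMIs.

If none of these fits, plot ratios against collection order, since alleles can respond differently to changing light, temperature or time of day. If there's a trend, add order to the model, provided any groups you're comparing were interleaved at harvest.

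If counts remain thin in good libraries, sequence deeper with 150-base paired reads and aim for six plants, or use targeted amplicon sequencing for a shortlist of genes.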